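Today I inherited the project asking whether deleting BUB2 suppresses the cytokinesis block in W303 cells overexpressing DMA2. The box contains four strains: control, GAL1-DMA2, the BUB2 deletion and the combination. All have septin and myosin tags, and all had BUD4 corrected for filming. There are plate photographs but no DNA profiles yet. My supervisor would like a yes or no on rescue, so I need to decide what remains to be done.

I should build the same four strains with the native BUD4 truncation and test all eight. The corrected set alone could give me a misleading no. Hyperactive Tem1 rescues septin clearance and proliferation under excess Dma2 with either allele, but rescues division by cytometry only with the truncation. Losing Bub2 also activates Tem1, although I cannot assume it behaves identically. I will confirm the block in each background, then tabulate clearance, constriction, 1C return and growth separately. My answer will specify which steps recover with which allele.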